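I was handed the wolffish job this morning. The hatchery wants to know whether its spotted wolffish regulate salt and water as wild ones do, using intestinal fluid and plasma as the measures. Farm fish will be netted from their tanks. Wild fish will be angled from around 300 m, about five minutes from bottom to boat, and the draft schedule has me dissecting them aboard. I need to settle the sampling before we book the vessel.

I should bring most wild fish home alive and let them recover at seabed temperature before comparing anything. Only they get dragged through 300 m of water, and that probably forces some into the intestine. Lacking a swim bladder won't protect them. I would see higher anterior sodium, chloride and osmolality, less magnesium, and a slope that I might wrongly credit to better absorption in the wild.

So the vessel needs chilled, aerated tanks, and I must check survival early. I can't say how soon recovery is complete. I'll sample at two, four and six weeks and see whether the numbers stop moving. Farm and wild fish alike get at least four days unfed and untouched, then the same routine of bleeding, euthanasia and collection by segment, with gut contents noted and solids removed.

I'll still dissect a few aboard to gauge the disturbance. For anterior sodium, (deck − recovered)/(seawater − recovered) gives me a rough seawater share. The hatchery comparison will use only recovered animals, with a note that surface tanks could hide a real effect of pressure.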